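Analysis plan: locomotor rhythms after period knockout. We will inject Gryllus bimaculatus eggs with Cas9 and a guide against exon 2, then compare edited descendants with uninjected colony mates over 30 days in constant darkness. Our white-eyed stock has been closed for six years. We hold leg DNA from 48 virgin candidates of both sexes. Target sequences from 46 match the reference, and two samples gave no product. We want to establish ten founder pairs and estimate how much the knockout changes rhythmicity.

Founders and controls will qualify only after showing two intact copies of period. This strain can carry a deletion spanning exons 2–10 that mimics a knockout when homozygous. Carriers sequence as wild type because only their intact chromosome amplifies. Their descendants could make controls arrhythmic and shrink the estimated effect.

We will amplify exons 1, 2 and 3 alongside an unlinked control in all 48 animals. Repeated failure of exons 2 and 3 alone will prompt mapping along the gene and sequencing of cDNA between exons 1 and 16. If both blanks are homozygotes, random mating gives q = √(2/48) ≈ 0.2, with 2q(1−q), about a third, being carriers.

Whatever those results, every candidate will undergo digital PCR for exon 2 against a single-copy autosomal reference. Ratios near 1 qualify, and ratios near 0.5 exclude. Because the allele is documented from only one colony, we will validate this assay locally.

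Cleared animals will breed in single pairs, with offspring dosage and rhythms checked before pooling. Scoring an edit as homozygous will require two copies and two parents carrying it.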